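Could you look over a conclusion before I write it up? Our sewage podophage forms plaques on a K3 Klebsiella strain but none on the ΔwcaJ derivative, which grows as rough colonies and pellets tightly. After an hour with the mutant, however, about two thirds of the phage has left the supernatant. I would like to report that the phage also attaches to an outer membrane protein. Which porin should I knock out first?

Your claim rests on one mutant sampled late. Rough colonies show that bulk capsule is gone, but even ΔwcaJ cells can keep large polysaccharide and take up most phage within an hour, while another equally rough mutant binds almost none. Postpone the porins.

Add at least one different capsule deletion. From about 10⁹ CFU of each mutant and the parent, extract polysaccharide with hot phenol and water, then remove protein, nucleic acid and lipopolysaccharide. Run 12% SDS-PAGE, stain with alcian blue, and look near the top, above roughly 250 kDa.

At equal cell densities, measure adsorption at 10 and 60 minutes as 100 × (1 − free titre / time-matched cell-free titre). Stop the parent before progeny appear.

If binding climbs only where large polymer remains, that material is your leading candidate. Identify it with capsule antiserum, since the stain is not specific. If binding survives without detectable polymer, make the porin double mutants.

The evidence for this effect is limited and laboratories disagree, so let your own gel show whether it applies.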